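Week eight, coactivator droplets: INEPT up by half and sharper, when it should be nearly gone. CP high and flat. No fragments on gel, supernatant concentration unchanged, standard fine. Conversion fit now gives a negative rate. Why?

Most likely solid formation has levelled off and the remaining liquid protein is tumbling faster. Faster motion lengthens T2, so more signal survives the INEPT delays, giving stronger, sharper peaks without any solid dissolving. Tails freed as the core orders could do the same. Your fit treats INEPT as the amount of unconverted protein, hence the negative rate. The gel and supernatant argue against proteolysis and redissolution. Not all condensates age this way, so test it on yours.

The other candidates are a warmer sample, which a separate standard can miss, and water redistributing within the rotor. Check these first in your existing proton spectra. Water moves about 0.01 ppm upfield per degree of warming against an internal reference, and a new narrow water component suggests expelled liquid. If the temperature differed, correct it and repeat.

Next, overlay early and late spectra. Freed tails should show gains in particular residue types, while faster tumbling or warming tends to lift most peaks. Measure proton and carbon T2 here and in a younger sample, and divide each INEPT integral by exp(−tH/T2H − tC/T2C), where tH and tC are the total proton and carbon transfer delays. If the gain disappears, slower relaxation accounts for it. If gradients are available, a diffusion series can separate tethered tails from free chains.

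Refit using CP normalised to fully relaxed direct carbon excitation, and report INEPT separately without forcing a decay, keeping week eight in. Keep sampling, since it may rise further. If CP was already flat at your first point, you have only a lower limit on the rate and need earlier sampling, as solid can appear within hours.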